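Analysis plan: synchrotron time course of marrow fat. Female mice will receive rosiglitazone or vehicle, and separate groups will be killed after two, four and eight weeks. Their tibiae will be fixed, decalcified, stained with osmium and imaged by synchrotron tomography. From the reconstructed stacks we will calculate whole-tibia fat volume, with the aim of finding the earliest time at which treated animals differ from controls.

The endpoint includes the proximal shaft, where the cortex of these preparations sometimes ruptures. Such bones read low proximally and in total, which could make the response appear to start late. Distal fat shows no detectable loss, so good distal staining will not qualify a specimen.

Before segmentation, a blinded reader will examine proximal cross-sections for a broken wall, with contrast adjusted for the faint cortex. We will compare ruptured and intact bones within each treatment and time point, above and below the tibia-fibula junction. Proximal and total volumes, and hence onset, will come from intact bones.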